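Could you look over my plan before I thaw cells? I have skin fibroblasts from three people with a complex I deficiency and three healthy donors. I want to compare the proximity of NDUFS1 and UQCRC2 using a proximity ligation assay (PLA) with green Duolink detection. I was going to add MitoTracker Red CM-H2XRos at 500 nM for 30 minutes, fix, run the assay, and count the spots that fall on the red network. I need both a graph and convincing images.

The most important change is to take the graph and the images from different coverslips. Loading this dye can reduce the PLA spots you detect. Its uptake depends on membrane potential, which may differ in your patients' cells, so identical staining could still distort the comparison.

1. For every donor and independent experiment, seed a counting set and a localization set in parallel, plus spares for immunofluorescence.
2. Keep MitoTracker off the counting set and its negative controls. Include primary antibody omission and, ideally, cells lacking one target.
3. Load only the localization set, while alive, at your planned 500 nM for 30 minutes.
4. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Take them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification. Mount with DAPI.
5. Acquire z-stacks through whole cells in the counting set and make maximum projections. Apply one threshold chosen using the negative controls, and divide total spots by nuclei.
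6. Overlay spots and mitochondria in single planes from the stained set, because projections can create false overlap. Expect fewer spots, and leave these cells out of the graph.
7. Check mitochondrial content. Volume per cell in the stained set works if potential is similar, but for your lines I would measure area by immunofluorescence on the spares. If content differs, also report mean dye-free spots per cell divided by mean content per cell.

Evidence for the interference is limited, with no established size or mechanism, and it may not extend to other doses, dyes or detection reagents. If you later need both readouts from one cell, first image stained and unstained coverslips identically for every line. Calculate fractional loss as 1 − (stained/unstained spots per cell). Combine the readouts only if that loss is similar across lines and small beside the effect you care about. Test a TOMM20 antibody counterstain in the same way before relying on it.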